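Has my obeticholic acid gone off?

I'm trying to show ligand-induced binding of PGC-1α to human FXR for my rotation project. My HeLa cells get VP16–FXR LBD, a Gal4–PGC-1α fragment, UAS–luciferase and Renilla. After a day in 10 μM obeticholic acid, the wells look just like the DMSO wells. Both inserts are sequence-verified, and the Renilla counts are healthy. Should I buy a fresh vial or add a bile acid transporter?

Try adding an RXRα expression plasmid first. In HeLa cells, FXR can show no apparent PGC-1α recruitment without it, even with an agonist this potent. It is easy to omit because Gal4 already binds the DNA, but dimerization is also coupled to ligand and coactivator binding. Overexpressed FXR may outnumber the cells' own RXR, though that hasn't been proved.

For a 96-well plate, use 50 ng reporter, 5 ng of each fusion and 1 ng Renilla per well. Compare no RXR with a few doses around 5 ng of unfused RXRα, topping up with empty vector. After 24 hours, add DMSO, obeticholic acid or the weaker chenodeoxycholic acid, then read the following day. Divide firefly/Renilla by the DMSO value from the same mix, and watch for baseline changes.

Keep the smallest dose that responds clearly and reproducibly, and check that induction disappears when empty VP16 replaces FXR. The benefit isn't established for every fragment, so run the comparison on yours. Obeticholic acid is unconjugated and should not need a transporter.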